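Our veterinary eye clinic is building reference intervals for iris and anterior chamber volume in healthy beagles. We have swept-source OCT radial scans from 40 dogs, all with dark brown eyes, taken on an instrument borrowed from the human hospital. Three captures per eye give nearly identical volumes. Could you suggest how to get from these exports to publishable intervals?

Those dark brown irises matter, because pigment weakens the light before it reaches the root and back surface. Automatic outlines tend to drop that tissue, along with the pupil edge where it rests on the lens. Your three captures can agree while sharing the same omission.

In older people, expect iris readings about 7-10% low and chamber readings about 1% high. Those amounts are not established for dogs, so measure your own.

1. Choose eyes spanning your size range. On every slice, first extend the root to the ciliary body junction, since peripheral tissue contributes most.
2. Complete the pupil margin and posterior pigment epithelium, then fix the angle apex and front of the lens.
3. After a colleague's review, recompute V ≈ (π/N) Σ(A × r) over both halves of N evenly spaced slices, with A the area and r its centroid's distance from the axis.
4. Subtract automatic from corrected volumes. If the differences are consistent, apply their mean and label the values as estimates. Otherwise, retrace every dog before calculating intervals.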